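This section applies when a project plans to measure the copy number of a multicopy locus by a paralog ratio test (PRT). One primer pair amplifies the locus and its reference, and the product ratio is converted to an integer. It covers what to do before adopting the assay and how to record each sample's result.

1. Ask whether one extra copy could change your conclusion. A primer-site variant can hide a copy, leaving a low integer that survives confidence filters and duplicates. This is established for one pseudogene-based beta-defensin PRT in Europeans, and other assays cannot be presumed exempt.
2. If it could, count by multiplex ligation-dependent probe amplification (MLPA). Its multiple probes recover the missed copy.
3. To keep a single PRT, retype about 50 confidently called samples by MLPA. Include high counts, where undercounting is commoner.
4. Run known-copy references in both assays and repeat mismatches, to exclude calibration errors and chance.
5. If some samples repeatedly read lower by PRT, use multi-marker calls throughout. You have detected undercounting, although you have not identified its cause.
6. If none do, keep the PRT only if you can tolerate up to about 6% low calls, since a check this small could miss that rate.
7. Record unconfirmed calls as copies detected, such as "2 detected, 3 not excluded". Raise a call only on evidence from that sample.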